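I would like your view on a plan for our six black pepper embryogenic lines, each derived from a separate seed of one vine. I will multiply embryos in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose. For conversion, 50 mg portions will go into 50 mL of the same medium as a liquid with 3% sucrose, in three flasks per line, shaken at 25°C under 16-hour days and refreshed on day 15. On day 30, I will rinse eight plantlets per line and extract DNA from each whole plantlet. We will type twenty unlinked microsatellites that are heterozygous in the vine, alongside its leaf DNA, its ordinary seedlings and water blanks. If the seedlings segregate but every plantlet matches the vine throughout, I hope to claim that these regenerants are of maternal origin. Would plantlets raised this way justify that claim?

A seed contains both maternal tissue and a sexually produced embryo, so either could have founded a line. Black pepper commonly pollinates itself, which means that a sexual embryo may have no foreign alleles to give it away. Your markers deal with that well. After selfing, each locus has a one in two chance of remaining heterozygous, so the chance of matching the vine at twenty unlinked loci is about one in a million per line. Outcrossing offers no easier route to a match, and segregation in the ordinary seedlings will show that the markers behave as assumed.

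Could maternal DNA mask a sexual genotype? Seed coat or other maternal tissue clinging to a sample could supply the missing alleles, which would be a serious concern if you were extracting the original explant. Here the embryos are multiplied, transferred in small portions, grown for thirty days with a change of liquid, and rinsed as plantlets. Any remnant should be tiny beside a whole plantlet's own DNA. A mixture of living maternal and sexual cells is conceivable, but it would have to persist in proportions that mimic heterozygosity in all eight plantlets of a line. Repeated embryo formation tends to separate such lineages, so uniform matches make that unlikely.

The culture conditions give me no further reason for doubt. Sucrose, light and shaking may influence which embryos convert, but they cannot restore alleles lost at meiosis, and mutation in culture would tend to spoil a match. Water blanks cover contaminated reagents. Plantlets within a line are clonal relatives, so your forty-eight samples represent six seed origins, which is enough for a claim about these regenerants. The result would not identify the founding maternal tissue or prove identity across the genome, but you are claiming neither.

If the seedlings segregate and every plantlet matches, I would be very confident in calling these regenerants maternal in origin. Raise and type them as you have described.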